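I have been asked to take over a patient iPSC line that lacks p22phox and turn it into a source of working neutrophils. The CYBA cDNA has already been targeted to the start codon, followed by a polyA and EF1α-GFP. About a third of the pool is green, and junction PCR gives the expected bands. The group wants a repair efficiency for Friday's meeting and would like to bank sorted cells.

Neither result shows that p22phox is made. EF1α lights up GFP by itself, and it could be shutting down the CYBA promoter, polyA notwithstanding. Even correctly targeted cells might have next to no protein. This concern rests on little evidence, from a different gene, so I should measure before discarding anything.

I will differentiate a sample and stain for p22phox beside healthy, unedited and donor-only cells. My check is (protein-positive fraction minus background) divided by GFP-positive fraction. A value near one, with healthy staining intensity, justifies using GFP.

If the value is low and ddPCR with a primer outside the arm shows frequent integration, banking green cells would only preserve the failure. I would retarget with CYBA lacking its stop codon, P2A, GFP, WPRE and polyA, without EF1α, so that green requires translation of the cDNA. That reporter cannot select cells at any stage where the gene is silent, so I may need to pick clones by PCR and validate them after differentiation. On Friday I will say that repair is still unmeasured.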